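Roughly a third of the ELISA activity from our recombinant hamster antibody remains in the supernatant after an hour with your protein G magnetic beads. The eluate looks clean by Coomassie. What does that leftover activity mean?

It most likely means that good antibody was left uncaptured, either because the beads were saturated or because binding was incomplete. Hamster IgGs vary in their affinity for protein G. The clean eluate shows purity, but says nothing about recovery.

Incubate the leftover supernatant with fresh beads for an hour. If most of the activity disappears, use two to three times more beads next time. If it falls only modestly, mix overnight at 4°C, or test protein A, which suits some hamster antibodies better. Activity that resists both could be fragments lacking Fc, which a non-reducing western would reveal, or ELISA background, which mock-transfected medium would show.

Confirm the fraction using dilutions in the ELISA's linear range, since a saturated input reading exaggerates it. If you already have enough antibody, carry on with your eluate.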